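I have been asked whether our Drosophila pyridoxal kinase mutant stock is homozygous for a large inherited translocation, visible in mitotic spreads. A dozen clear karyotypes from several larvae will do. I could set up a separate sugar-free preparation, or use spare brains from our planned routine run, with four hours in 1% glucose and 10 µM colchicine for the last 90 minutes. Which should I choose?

Glucose-induced breaks will not fool me, since they vary between cells and an inherited rearrangement recurs in all of them. I do notice that the culture conditions could weaken the step that supplies my spreads, which matters whenever an answer depends on how many cells are captured.

These mutants in glucose keep spindles in about 40% of mitotic cells. For aberration scoring I would include 1.7 mM tyrosine to halve that, avoiding pyridoxal phosphate because it suppresses breakage too.

But cells that escape arrest carry the same inherited chromosomes as cells that stop. Losing some cannot change the karyotype, and I need only a dozen. I will take the spare brains, process them as usual, and look for the same rearranged chromosomes in each clear spread.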